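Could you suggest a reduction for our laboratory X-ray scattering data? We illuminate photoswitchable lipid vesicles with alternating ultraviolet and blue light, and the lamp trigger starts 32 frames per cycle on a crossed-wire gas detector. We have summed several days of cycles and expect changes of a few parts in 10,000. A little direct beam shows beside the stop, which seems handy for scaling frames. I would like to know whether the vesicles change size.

Leave that spot out of your scaling, and run a blank first. A wire detector can have its own modulation locked to the frames. In a bright spot this imitates changing transmission, and it can spread along the wires into the low-Q region where you judge size. It repeats every cycle, so neither summing nor removing the cycle mean eliminates it.

Realign the stop to minimize leakage. Then measure buffer for comparable statistics, keeping the lamps, trigger, 32 frames, geometry and stop identical to the vesicle run. Repeat that run if you move the stop.

With both on a common scale, form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for each, where k is the frame and the brackets mean the cycle average. Calculate C = (2/32)ΣZ cos(2πk/32) and S = (2/32)ΣZ sin(2πk/32). Subtract the buffer's C and S from the vesicles' at every Q, and interpret what remains.

The effect can approach a part in 1,000 per pixel, but that comes from one neutron detector. Check yours by mapping atan2(S,C) across bright pixels and looking for regular steps between rows.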